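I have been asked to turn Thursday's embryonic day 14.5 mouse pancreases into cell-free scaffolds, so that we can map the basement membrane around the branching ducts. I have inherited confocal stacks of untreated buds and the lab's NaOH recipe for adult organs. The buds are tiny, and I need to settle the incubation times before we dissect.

A map made by simply shortening the adult recipe would show crumpled, interrupted membranes, and I might mistake that damage for anatomy. Matrix this young collapses when its cells go, even in weak alkali.

So I must brace it first. Formaldehyde would lock in cytoplasm, whereas the crosslinker EDC is thought to stay outside unbroken cells. That means my fresh buds go straight into newly dissolved 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, with no Tris or EDTA.

Then I'll use acetone for 30 minutes, changed midway, 10 mM NaOH until transparent (around 8 minutes), and about 500 U of DNase I for 30 minutes at 37°C. I'll keep everything rocking and rinse with ultrapure water after each treatment. Three days in PBS with penicillin and streptomycin and 4 hours in medium finish the job.

The evidence is only qualitative, so I'll image native and uncrosslinked buds alongside. I want open ducts, unbroken laminin and collagen IV, and no nuclei, cytoplasm or E-cadherin.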